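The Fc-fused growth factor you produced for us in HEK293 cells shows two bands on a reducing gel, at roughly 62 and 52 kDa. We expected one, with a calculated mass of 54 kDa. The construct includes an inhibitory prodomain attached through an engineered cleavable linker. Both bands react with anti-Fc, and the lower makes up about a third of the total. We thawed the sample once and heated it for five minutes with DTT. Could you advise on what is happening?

The most likely explanation is that the 62 kDa band is your intact, glycosylated protein and the 52 kDa band has lost the prodomain through cleavage at or near the linker. Glycans commonly add this much apparent mass, and HEK293 proteases can cut engineered linkers during production. Differing glycosylation is the main alternative. One thaw and five minutes of heating are unlikely to be responsible.

To distinguish these, run untreated, PNGase F-treated and deliberately protease-digested aliquots side by side under reducing conditions. If the upper band converts to the lower on digestion and two bands persist after PNGase F, that supports cleavage. If PNGase F merges them near 54 kDa, they are glycoforms and the material is probably fine. O-linked glycans survive this treatment, so an anti-prodomain blot or mass spectrometry would settle an ambiguous result.

Please hold off on latency experiments meanwhile, as cleaved material could raise background activity substantially. Repurification is unlikely to be enough, because intact and cleaved chains can share one Fc dimer.

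If cleavage is confirmed, we would suggest a new batch with an earlier harvest, a suitable protease inhibitor during culture and prompt cold purification. Any furin-like motif in the linker or native prodomain junction should be removed. If clipping persists, a more selective linker or CHO expression is the next step. If yours is a matrix metalloproteinase (MMP) linker, MMP-knockout cells are another option, since 293-derived cells can make several MMPs that inhibitors may only partly block. The benefit varies with the cells and protein, so check a small batch on a gel first.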